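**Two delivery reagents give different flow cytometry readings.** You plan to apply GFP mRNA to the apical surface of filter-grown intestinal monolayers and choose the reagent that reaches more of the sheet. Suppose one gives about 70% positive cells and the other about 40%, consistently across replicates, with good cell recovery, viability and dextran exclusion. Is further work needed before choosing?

Accept the readings. Cell position becomes a concern when positives are so rare that a few cells on top of the monolayer could account for them, as can happen in tonsil cultures exposed apically to B cells carrying Epstein-Barr virus. Here, positives make up a large share of the whole culture and far outnumber any scattered surface cells, however those got there. Apply the usual live, single-cell gates, set the threshold on untreated cells, and choose the reagent that gives 70%.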